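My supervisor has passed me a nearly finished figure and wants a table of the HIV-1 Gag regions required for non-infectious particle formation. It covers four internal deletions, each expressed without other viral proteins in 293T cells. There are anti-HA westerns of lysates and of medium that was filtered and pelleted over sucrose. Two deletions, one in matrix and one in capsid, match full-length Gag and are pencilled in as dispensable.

Those two pencilled entries are the ones I can't sign off. A mutant unable to assemble can still put plenty of Gag in the pellet, perhaps on vesicles. I can calculate 100 × (mutant pellet/lysate) / (full-length pellet/lysate), but that column must be headed "release of pelletable Gag".

The particle column needs thin-section electron microscopy. I'll set up independent transfections of all four mutants, full-length Gag and empty vector, fix at the 48-hour harvest, and inspect the cell surface, interior and surroundings. Round buds and free shells like the control's, about 100 nm wide, would earn the word "dispensable". If a strong band comes with only wide, dense stretches of membrane, I'll put the pellet under the microscope as well. Protease protection won't help, as vesicles could shield Gag too.

Should everything look aberrant, I'll enter "needed for recognizable particles under these conditions" and note that misfolding remains possible. Nobody knows how common this mismatch is, so I won't guess. Until I have images, both entries read "undetermined".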